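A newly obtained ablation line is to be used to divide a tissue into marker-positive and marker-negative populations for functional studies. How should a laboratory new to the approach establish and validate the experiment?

Begin by establishing which cells the line actually kills, using a measure of the marker that is independent of the transgene. Ablation divides cells by their sensitivity to killing, so survivors can include weak expressers and cells that expressed the marker earlier.

Assuming a mouse diphtheria toxin receptor line, confirm the genotype and pilot the originating laboratory's regimen alongside a lower and a higher dose, with three or four animals each. About 10 to 25 ng/g intraperitoneally, on one to three days, is a common starting range. Include toxin-treated littermates lacking the receptor and vehicle-treated carriers, particularly if the knock-in disrupts one allele. Freeze single-use toxin aliquots and retest each lot, because potency varies. Weigh animals daily, since expression in other organs can limit the dose.

Collect tissue about one, three and seven days after the last dose to define depletion and recovery. Count absolute cell numbers by flow cytometry and confirm on sections, because percentages and dissociation both mislead. Choose the lowest dose that gives roughly 90% depletion without illness, and run functional assays before repopulation.

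Then validate the negative population. Sort bright, dim and negative cells from untreated animals, plus survivors from treated ones, and measure the endogenous transcript by RT-qPCR, ideally against knockout cells as a true zero. If expression is continuous, describe the populations as high and low, and report where killing falls off. Expression too weak for killing may still matter to the cell, for example if the marker is a transcription factor. Before concluding that survivors or their functions are independent of the gene, test that by deleting it in those cells.

For the functional study, set group sizes from the pilot variance, balance sexes and litters, and score blind. Check for neutrophil and monocyte influx, since dying cells can change how survivors behave. Restoring function by adding back the depleted cells is strong confirmation where feasible.

If systemic toxicity is limiting, try local delivery, or bone marrow chimeras for marrow-derived targets. Sorting is better for comparing the populations' intrinsic properties, and fate mapping is better when past expression matters.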